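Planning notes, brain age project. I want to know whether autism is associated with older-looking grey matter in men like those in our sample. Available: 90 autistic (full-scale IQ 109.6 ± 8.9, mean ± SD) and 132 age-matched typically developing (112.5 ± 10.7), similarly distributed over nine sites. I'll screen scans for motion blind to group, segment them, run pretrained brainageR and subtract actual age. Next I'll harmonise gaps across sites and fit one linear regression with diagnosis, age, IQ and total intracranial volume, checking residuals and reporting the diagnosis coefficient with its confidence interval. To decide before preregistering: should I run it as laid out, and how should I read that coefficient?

If this analysis misled you despite tidy residuals, one place to look would be the IQ adjustment. IQ may partly reflect both autism and brain structure, so conditioning on it could shift the diagnosis coefficient without disturbing any diagnostic plot. That shift is approximately the group IQ difference multiplied by the slope of gap on IQ. Your groups differ by 2.9 points, about 0.3 SD. At a rough slope of 0.05 years per point, the shift is 0.15 years. Creating a whole year would take about 0.35 years per point, which is implausibly steep. The distributions also overlap extensively, and the imbalance inflates the coefficient's variance by only about 2%.

Further back, motion too subtle to fail screening could reduce apparent grey matter, and autistic participants might move more. Blind screening removes the worst scans without guaranteeing that the remainder are equal. Still, if one SD of residual image quality were worth roughly a year, a 0.3 SD imbalance would contribute only 0.3 years. That matters mainly for a very small effect, and reporting quality by group will let readers judge it.

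Imperfect harmonisation is a weaker candidate, because both groups are similarly distributed over sites and leftover scanner offsets should largely cancel.

I would preregister and run it as laid out. Read the coefficient as the mean difference in brain age gap, autistic minus typically developing, at the same age, IQ and intracranial volume, among men like these with mostly average or higher IQ and usable scans. Assuming a residual SD of roughly five years, expect a 95% interval of about ±1.4 years. A positive coefficient whose interval excludes zero supports older-looking structure, while an interval spanning zero shows how large a difference remains compatible with the data. The units are model-predicted years, which in standard brainageR also draw on white matter and CSF, and the association doesn't establish faster ageing.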